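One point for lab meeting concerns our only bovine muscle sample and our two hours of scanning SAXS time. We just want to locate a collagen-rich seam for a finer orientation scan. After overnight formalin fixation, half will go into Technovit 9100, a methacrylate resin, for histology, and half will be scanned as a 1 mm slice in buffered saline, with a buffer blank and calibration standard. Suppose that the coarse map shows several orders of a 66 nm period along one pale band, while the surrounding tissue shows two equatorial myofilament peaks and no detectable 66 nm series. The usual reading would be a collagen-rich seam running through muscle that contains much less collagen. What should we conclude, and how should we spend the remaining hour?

The slice that reaches the beam will have been through formalin and saline, so the first question is whether either could create this contrast. Formalin cross-links proteins and can shift spacings slightly, but it generally preserves collagen's axial repeat, which I know to be about 65 to 67 nm in wet tissue. It would not manufacture several orders of that period along one band. Dehydration and resin embedding could alter both spacing and contrast, but those happen only to the histology half and cannot affect this map.

Could the series come from muscle itself? The main myosin axial repeat is near 43 nm, and the equatorial peaks arise from the sideways packing of filaments. A single peak might be misassigned, but several orders of 66 nm, on a calibrated scale and following a visible pale band, are very hard to explain that way. Fat could also look pale, but its ordered lipids repeat over only a few nanometres.

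The absence of the series elsewhere deserves a little more thought. Muscle contains collagen around its fibres and bundles, and sparse or unfavourably oriented fibrils can escape detection. That would undermine a claim of no collagen, but you are only claiming much less. For orientation alone to explain the map, abundant collagen would have to be hidden throughout tissue that looks and scatters like ordinary muscle. General damage or a failed measurement is also implausible, because the myofilament peaks show that the surrounding tissue retains order and gives a usable signal.

None of these alternatives holds up, and locating a seam does not require an exact collagen fraction or an unfixed spacing. I would conclude with high confidence that the band is a collagen-rich seam within muscle containing much less fibrillar collagen. Spend the remaining hour on the finer scan over that band and its margins, as planned, and read the in-plane fibril orientation from the direction of the collagen reflections.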